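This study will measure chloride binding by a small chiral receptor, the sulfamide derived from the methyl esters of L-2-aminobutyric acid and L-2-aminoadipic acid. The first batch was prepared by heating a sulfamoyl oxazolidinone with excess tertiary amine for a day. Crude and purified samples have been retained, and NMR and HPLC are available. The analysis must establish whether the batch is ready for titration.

Paired NMR signals will be treated as possible diastereomers, since hot base may scramble these centres, although evidence is sparse. Both samples will be quantified by HPLC, with separation verified using an L,D reference.

A mixed batch will be replaced, as washing cannot fix it. One ester hydrochloride will be converted to its sulfamoyl chloride without base (3.3 equivalents of sulfuryl chloride, acetonitrile, 60 °C, 24 hours, gases trapped). After isolation, it will receive its partner and finally triethylamine in iced dichloromethane, stir for 30 minutes at room temperature, and undergo identical analysis.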